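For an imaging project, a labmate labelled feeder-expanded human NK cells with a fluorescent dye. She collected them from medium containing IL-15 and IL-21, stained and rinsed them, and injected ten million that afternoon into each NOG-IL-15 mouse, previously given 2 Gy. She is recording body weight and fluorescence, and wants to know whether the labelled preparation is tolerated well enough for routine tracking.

The cells were still in cytokines on injection day. A rinse leaves them activated, so they can cause donor-dependent weight loss within two days that she might attribute to the dye. She should wash them and culture them without any cytokines, including IL-15, for the final two to four days. Conditioning should fall to 0.9 Gy, four days beforehand. Support is limited and mixed across labs, so she should check daily weights for each donor against irradiation-only controls. Because resting might alter homing, tracking also needs an unrested comparison.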